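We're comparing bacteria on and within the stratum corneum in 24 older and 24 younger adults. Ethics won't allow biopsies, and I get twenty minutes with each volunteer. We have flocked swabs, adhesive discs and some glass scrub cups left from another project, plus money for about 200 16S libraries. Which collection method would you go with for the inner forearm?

I'd use the adhesive discs, because sequential strips reach within the stratum corneum, whereas swabs and scrub cups give no depth resolution.

Swab a marked spot with a moistened flocked swab for 30 seconds, then take 10 discs there, pressing each uniformly for ten seconds. Peel gently on older skin and stop if it glistens. Sequence the swab, pooled discs 1 to 5 and pooled discs 6 to 10. That makes 144 libraries, leaving 56 for blank discs and swabs, mocks and a pilot.

Forearm biomass is low, and bacterial DNA can become undetectable by about 15 strips. That limit is uncertain and may not hold on the forearm, so pilot three people to 15 discs with 16S qPCR. Use the deepest pool that clearly exceeds the blanks. Scrub cups are better if you need viable counts.

Equal disc numbers may reach different depths with age, so measure protein removal on an adjacent series.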